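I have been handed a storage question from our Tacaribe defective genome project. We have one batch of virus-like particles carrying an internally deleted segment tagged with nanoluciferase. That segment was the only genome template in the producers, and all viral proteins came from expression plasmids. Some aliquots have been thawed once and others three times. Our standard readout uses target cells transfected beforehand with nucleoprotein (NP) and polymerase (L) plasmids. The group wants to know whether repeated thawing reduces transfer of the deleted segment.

I should use the standard targets, with NP and L, and compare the aliquots directly.

I paused over the helpers because they can mislead when the question is whether a defective genome inhibits a separate minigenome. Those two templates probably compete for scarce replication proteins, and extra NP and L in the targets can hide the inhibition. For that question I would rely on untransfected targets, provided they gave enough light.

Here, though, the deleted segment is the only genome, and it is itself the reporter. There is no second template for it to inhibit. It also needs NP and L to amplify, so supplying them gives me a useful measure of how much arrived intact.

My plan is as follows.

1. I will transfect all targets from one helper mix, with doses scaled to well area, so that every aliquot meets equivalent cells.
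2. I will prepare the same dilution series from the once-thawed and thrice-thawed material, using several aliquots of each, and add equal volumes to replicate wells.
3. I will include supernatant from producers lacking L as a background control. After uptake, I will wash all wells alike to remove carried-over luciferase.
4. I will read every well at our usual time and keep the dilutions at which signal clearly exceeds background and falls in proportion to input. Any amplified readout can reach a plateau, so this is an ordinary range check.
5. At matching dilutions, I will subtract background and divide the thrice-thawed signal by the once-thawed signal.
6. I will repeat the comparison on separate days and report the ratio with its uncertainty.

A ratio clearly below one will mean that the extra thaws cost us transfer activity. A ratio tightly around one will mean that they did little harm, and I can accept that at face value.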